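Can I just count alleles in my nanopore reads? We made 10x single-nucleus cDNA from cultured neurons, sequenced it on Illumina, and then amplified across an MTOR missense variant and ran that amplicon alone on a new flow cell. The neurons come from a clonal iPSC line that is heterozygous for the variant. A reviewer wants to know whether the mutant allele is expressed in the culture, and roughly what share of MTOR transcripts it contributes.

Yes, an ordinary allele count answers that.

Data like these need more care when the sample is mosaic and you are deciding which nuclei are mutant. Accepting long reads on a cell barcode alone can then label many normal nuclei as carriers, perhaps through chimeras or misread tags. In that setting, you would establish carrier cell types using only molecules whose barcode and UMI were also seen for the gene in the Illumina data.

Your line is clonal, so every nucleus already has the same known genotype, and you want one figure for the whole culture. A read attached to the wrong barcode still came from that culture. Requiring an Illumina match would cost you molecules to guard against an assignment error that does not affect your question.

Align the reads, filter on mapping and base quality, and collapse PCR duplicates by UMI as usual. Report mutant molecules divided by mutant plus reference molecules, along with both counts. A value near one half is what balanced expression would give.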